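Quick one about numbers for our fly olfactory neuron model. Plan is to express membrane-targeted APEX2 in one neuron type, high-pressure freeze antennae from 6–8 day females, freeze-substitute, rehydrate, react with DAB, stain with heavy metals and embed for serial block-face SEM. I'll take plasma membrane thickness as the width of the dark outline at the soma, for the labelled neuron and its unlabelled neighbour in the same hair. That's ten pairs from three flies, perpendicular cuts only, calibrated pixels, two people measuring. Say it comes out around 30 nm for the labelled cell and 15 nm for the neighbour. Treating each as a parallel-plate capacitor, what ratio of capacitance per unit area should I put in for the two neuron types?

For a parallel-plate capacitor, capacitance per unit area is permittivity divided by insulator thickness. Taken literally, 30 nm against 15 nm would give a labelled-to-neighbour ratio of 0.5. That calculation holds only if the dark outline measures the insulating layer in the living cell.

A plasma membrane is roughly 4 to 5 nm thick, with a hydrocarbon core of about 3 nm. Both measurements greatly exceed this. Even the neighbour's 15 nm outline reflects heavy-metal deposits, adjacent material and the resolution of block-face imaging, whose pixels are often as wide as the bilayer itself.

The labelled cell has a further source of width. Membrane-targeted APEX2 polymerises DAB on and beside the membrane, and this polymer then binds osmium, building a dark coat that the neighbour lacks. To explain the whole difference, the coat need add only 15 nm, which is entirely plausible for a deposit intended to make the cell conspicuous. By contrast, differences in lipid composition typically change bilayer thickness by around a nanometre or less. The coat forms after fixation and has no bearing on the living neuron's capacitance. Perpendicular cuts, calibration and a second observer cannot remove this bias, because it accompanies the label in every pair. Targeting APEX2 to the other neuron should reverse the apparent difference, and omitting DAB should largely abolish it.

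The model should use a ratio of 1, with the conventional value of about 1 µF/cm² (0.01 pF/µm²) for both neuron types. This is a standard assumption, since these outline widths do not measure specific capacitance. Total capacitance can still differ between the neurons, and should be estimated by multiplying that value by each cell's reconstructed membrane area.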